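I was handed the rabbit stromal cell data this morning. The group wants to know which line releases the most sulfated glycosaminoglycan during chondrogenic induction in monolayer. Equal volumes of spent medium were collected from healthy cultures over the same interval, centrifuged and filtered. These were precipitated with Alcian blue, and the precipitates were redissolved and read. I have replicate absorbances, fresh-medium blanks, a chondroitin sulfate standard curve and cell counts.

Before ranking anything, I should ask what the dye was bound to. In a stained monolayer, blue held within cells can make a line that deposits little matrix look productive, and I would need to see its location first. These samples, though, are filtered medium. No cells met the dye, and released material is exactly what the group asked about.

The ordinary calculation will do. I will subtract the blank, read concentration from the curve, multiply by medium volume and divide by cell count. Then I will compare the replicate means.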